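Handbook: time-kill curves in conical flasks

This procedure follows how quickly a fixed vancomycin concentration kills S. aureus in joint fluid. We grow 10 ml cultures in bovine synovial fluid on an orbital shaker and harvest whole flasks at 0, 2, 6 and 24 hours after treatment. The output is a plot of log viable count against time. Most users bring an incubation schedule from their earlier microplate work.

1. Decide which aggregate size each curve represents. Microscopic aggregates and visible clumps both occur in joints and may die at different rates, so general claims require both.
2. Pilot each isolate and fluid lot in the flasks themselves, since a microplate schedule may produce another size here. Shake 10^5 CFU/ml at 200 rpm and 37°C, measuring SYTO 9-stained aggregates hourly by confocal microscopy.
3. Let those images set time zero. Roughly 6 hours gives 5–30 µm aggregates and 9 hours gives visible clumps, but laboratories disagree, and clumping can begin within 1–2 hours.
4. When the chosen size is reached, add one volume of double-strength vancomycin in synovial fluid. Microscopic cultures must still be free of visible clumps, or you are testing a mixture.
5. Disperse every harvest, including time zero, to avoid undercounting. Use 5 minutes of bath sonication, then 100 µg/ml proteinase K for 30 minutes at 37°C, and check a Gram stain.
6. Plot each size against its own baseline. Keep curves showing rapid killing, because rejecting them would guarantee apparent tolerance.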